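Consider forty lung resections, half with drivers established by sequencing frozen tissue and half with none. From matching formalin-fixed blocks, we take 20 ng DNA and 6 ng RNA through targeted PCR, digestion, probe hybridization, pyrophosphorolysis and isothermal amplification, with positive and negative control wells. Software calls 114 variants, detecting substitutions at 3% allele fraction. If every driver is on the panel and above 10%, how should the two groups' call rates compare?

Let's ask what makes a well light up. A probe must match its target well enough to be shortened by pyrophosphorolysis before it can be circularised and amplified. Normal sequence is mismatched, so with no driver present we expect only late background signal.

Could fixed tissue imitate a match? Formalin-associated cytosine deamination creates apparent C-to-T changes that PCR copies faithfully. But 20 ng is roughly 6,000 genome copies. Even if only a tenth amplify, reaching 3% takes about 18 molecules altered at the same panel position. Damage at any one site is typically well below 1%, so it should rarely cross the threshold. Normal RNA, meanwhile, lacks the junctions that fusion probes recognise.

Could fixation hide a driver? Those same 600 usable copies would still include at least 60 mutant ones, and we have more than a threefold margin over the detection limit. A badly degraded block might fail, particularly for RNA, but that should be exceptional.

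We should therefore call the expected driver in all or nearly all twenty positive cases, and make no calls, or at most a rare stray one, in the twenty negatives.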